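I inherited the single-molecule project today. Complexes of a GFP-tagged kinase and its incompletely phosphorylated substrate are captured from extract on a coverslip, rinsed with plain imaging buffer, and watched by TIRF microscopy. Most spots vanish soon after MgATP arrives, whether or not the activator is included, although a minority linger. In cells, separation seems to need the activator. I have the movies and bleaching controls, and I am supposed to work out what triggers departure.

A kinase that has just transferred phosphate holds ADP, and it cannot bind another ATP until that leaves. My spots show that the proteins survived rinsing, but they say nothing about the nucleotide. If the rinse emptied most pockets, it may have done the activator's job already. Counting more spots would not fix that.

I will incubate rinsed chambers with 10 µM ADP and 10 mM MgCl₂, increasing the time until ATP-only departures stop declining. Matched chambers will get no ADP. Then I will flow in buffer, 100 µM ATP, activator, or both. Flow replaces the whole solution, so the loaded chambers need ADP in every mixture. I will titrate the ADP:ATP ratio once and keep it constant, since the two compete.

After correcting for bleaching, I will compare survival curves. Loading should suppress early departures, and activator with ATP should bring them back. Occupancy would still be an inference until I measure ADP release itself. I will chase lost extract components if loading has no effect.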